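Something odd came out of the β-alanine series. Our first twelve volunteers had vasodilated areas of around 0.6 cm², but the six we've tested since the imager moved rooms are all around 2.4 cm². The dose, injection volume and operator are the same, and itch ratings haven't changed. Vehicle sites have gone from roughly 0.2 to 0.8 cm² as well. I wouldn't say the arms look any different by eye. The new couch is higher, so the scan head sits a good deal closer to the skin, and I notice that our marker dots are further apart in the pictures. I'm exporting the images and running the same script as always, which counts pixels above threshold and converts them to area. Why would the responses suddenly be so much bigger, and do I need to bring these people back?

Almost certainly your script is still using the old pixel size. With the head closer, each pixel covers less skin, and doubling the magnification quadruples the apparent area. That fits both β-alanine and vehicle rising fourfold, and the dots looking further apart. You shouldn't need to bring anyone back.

To confirm it, measure the dot separation in pixels in an old and a new image. Assuming the spacing on the skin was the same, it should have roughly doubled. Divide each image's known dot spacing in centimetres by its spacing in pixels, square that, and multiply by the pixel count. Do this for all eighteen volunteers, and I'd expect the new six to come out near 0.6 cm², with vehicle near 0.2. If the dot spacing wasn't fixed, image a ruler at skin height in the current setup, or use the pixel size in the raw files if it's stored. Rescale any smoothing or minimum patch size specified in pixels too.

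If a difference remains, compare baseline perfusion between rooms, since distance, lighting and temperature can shift readings across a fixed threshold. A threshold relative to each site's own baseline will help with that.

From now on, fix the distance from head to skin, include a scale marker in every recording and have the script calibrate from it.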